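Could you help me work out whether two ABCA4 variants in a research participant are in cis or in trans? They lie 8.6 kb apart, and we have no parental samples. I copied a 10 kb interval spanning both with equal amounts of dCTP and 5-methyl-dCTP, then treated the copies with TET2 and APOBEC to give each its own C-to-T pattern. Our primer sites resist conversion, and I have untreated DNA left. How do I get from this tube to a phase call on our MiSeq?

Your phase call depends on amplifying molecules that span both variants, so put 5-methyl-dCTP into the coming PCR too. Ordinary dNTPs seem sufficient now that the patterns are fixed, but converted templates this long can give little or no full-length product with them. The methylated nucleotide can restore efficient amplification, and it pairs with G, so your patterns survive.

1. Choose a long-range polymerase that reads uracil and incorporates 5-methyl-dCTP.
2. Start with 50 µl containing converted DNA, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. Add 200 µM each of dATP, dGTP and dTTP, **100 µM dCTP and 100 µM 5-methyl-dCTP**.
3. Prepare a matching tube with standard dNTPs. Evidence for the rescue is limited and qualitative, so this checks the benefit at your locus.
4. Heat to 94 °C for two minutes. Cycle at 94 °C for 15 seconds, your annealing temperature for 30 seconds, and 65–68 °C for 10–15 minutes. Methylated products may need stronger denaturation.
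5. Sample both tubes between cycles 15 and 30, and use the fewest cycles giving enough 10 kb product on a gel. If yield is poor, vary the methylated fraction before the extension temperature.
6. Make a short-read library and aim for at least 100-fold coverage per template. Sequence the untreated DNA too.
7. Confirm that roughly 40–60% of cytosines converted, assemble reads by shared pattern, and restore the original bases from the untreated data. Take care with C/T or G/A variants, which conversion can mimic.
8. Exclude molecules that switch haplotype, as these are likely PCR chimeras. Build each haplotype from at least ten templates, since each carries roughly seven substitution errors per 10 kb.

The variants are in cis if one consensus carries both, and in trans if each carries one.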